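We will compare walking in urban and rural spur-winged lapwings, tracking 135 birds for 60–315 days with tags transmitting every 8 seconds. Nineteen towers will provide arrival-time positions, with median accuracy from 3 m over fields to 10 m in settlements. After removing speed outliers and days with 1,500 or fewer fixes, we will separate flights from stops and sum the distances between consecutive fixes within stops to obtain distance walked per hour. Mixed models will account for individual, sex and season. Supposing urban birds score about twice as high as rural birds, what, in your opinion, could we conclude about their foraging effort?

The difficulty lies in summing distances between fixes when accuracy differs between the habitats. Position error in settlements, whether from interference or signals reflecting off buildings, is about three times that over fields. This would matter little if birds moved much farther than the error between fixes, but a foraging lapwing alternates pauses with short runs and will often cover only a few metres, or nothing, in 8 seconds.

Error also accumulates in a summed path, because every apparent step has a positive length. As a rough estimate, with independent errors, a motionless bird would appear to move about 4.5 m per fix over fields and 15 m in settlements. At 450 fixes per hour, that is roughly 2 km versus 7 km of false walking each hour. Correlation between successive errors would reduce these figures, and urban birds may spend some time in fields, but the bias is easily large enough to create a twofold difference, and it points in exactly that direction.

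The planned safeguards do not remove it. Speed filters catch large jumps while leaving ordinary jitter, and the daily threshold addresses coverage. Mixed models and 135 birds would only estimate the biased difference more precisely, since error is tied to habitat.

To measure the bias, place stationary tags at bird height in both habitats and process their data identically, then carry tags along measured paths to see whether real walking can be recovered. Degrading rural tracks to urban accuracy would show how much of the gap error alone produces. Direct observations of steps and pecks, or accelerometers, would give an independent measure of effort.

As designed, the result would not establish that urban birds walk farther or work harder for food. The entire difference could arise from poorer positioning in settlements.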